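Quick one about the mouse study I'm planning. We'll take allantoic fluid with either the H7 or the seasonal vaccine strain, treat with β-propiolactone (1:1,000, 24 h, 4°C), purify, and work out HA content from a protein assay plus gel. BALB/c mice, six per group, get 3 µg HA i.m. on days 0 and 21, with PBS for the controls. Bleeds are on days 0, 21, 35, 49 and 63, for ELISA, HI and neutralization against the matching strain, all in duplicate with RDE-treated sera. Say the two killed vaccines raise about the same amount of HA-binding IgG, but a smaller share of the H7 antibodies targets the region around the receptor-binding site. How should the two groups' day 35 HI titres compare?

HI mainly detects antibodies that obstruct receptor binding, whereas ELISA also counts those bound elsewhere on the head and stalk. Equal IgG binding therefore need not give equal HI, provided the handling does not distort the comparison.

β-Propiolactone could leave some infectious virus, particularly as allantoic proteins consume part of it. However, 1:1,000 for 24 hours in the cold is a conventional treatment, and survivors would need to replicate substantially to rival 3 µg of injected HA. That is unlikely in mouse muscle. Inactivation still needs its usual confirmation by egg passage before use.

The reagent also modifies proteins and hydrolyses to acid, which can alter HA in poorly buffered fluid. Extensive damage could change which antibodies arise, but the amount and targeting of those antibodies are already specified here. It could help explain the skew without changing its consequence for HI.

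RDE removes sialylated serum inhibitors while largely sparing IgG. If left active, it would also strip red-cell receptors and mimic inhibition, but the standard 56°C step prevents this, and PBS-group sera would expose any remaining background.

The H7 group should have lower day 35 HI titres than the seasonal group despite similar ELISA results, with PBS controls below detection. With comparable antibody affinities and standardized haemagglutinating units, a fourfold smaller share directed near the receptor-binding site would mean roughly fourfold lower titres, or two dilution steps. Neutralization will probably be lower too, although antibodies to other sites may narrow that gap.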